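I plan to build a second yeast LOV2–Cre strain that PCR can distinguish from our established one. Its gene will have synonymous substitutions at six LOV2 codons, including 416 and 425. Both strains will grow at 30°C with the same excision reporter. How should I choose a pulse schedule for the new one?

Those positions catch the eye, because changes made for one purpose can disturb anything else that a residue supports. Amino acid replacements there, used to retune recovery, can leave Cre active in darkness, possibly by weakening its cage. Even variants that still switch may alter deactivation far less than in isolated LOV2. Labs disagree about how general this is, so such mutants need checking in the fusion.

All of that requires a changed amino acid, however, and your substitutions are synonymous. Both genes encode the same switch, with the same photocycle.

Use your established schedule, with the same light intensity, temperature and growth time. Sequence the construct and include your customary controls. You have no need for a variant screen or new kinetic fits.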